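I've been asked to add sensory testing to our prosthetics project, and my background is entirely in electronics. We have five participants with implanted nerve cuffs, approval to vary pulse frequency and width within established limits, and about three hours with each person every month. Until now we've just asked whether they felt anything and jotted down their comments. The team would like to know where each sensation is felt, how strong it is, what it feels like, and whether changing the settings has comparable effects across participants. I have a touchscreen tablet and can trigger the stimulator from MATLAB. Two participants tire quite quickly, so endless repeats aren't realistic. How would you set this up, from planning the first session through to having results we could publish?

I'd run five single-participant studies under one protocol, recording location, intensity and quality after each stimulus. Build a tablet form with a hand or foot outline to draw on, an intensity rating, and about 12 descriptors (such as tingling, pressure, vibration and pain) drawn from your existing notes, plus "other" and "nothing". Have MATLAB randomize trials and log everything. First confirm that your approval covers this, and agree on stopping rules with your clinician.

Use the first session for practice and thresholds on two or three contacts each. With amplitude fixed, try one-second trains at 50 Hz, if permitted, and adjust pulse width in a staircase for about eight reversals. Then step up cautiously to find the comfortable maximum, checking it at your highest frequency.

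In later sessions, recheck thresholds and cross three pulse widths (25, 50 and 75% of the usable range) with three approved frequencies, perhaps 20, 50 and 100 Hz. Three repeats plus three blank trials makes 30 trials per contact, or roughly half an hour. Keep participants blind to settings, and have them rate intensity against a periodically repeated reference called 100, which is simplest if it's your middle setting. Rest every ten minutes. For the two who tire, test one contact and accumulate repeats across months.

Collect at least three such sessions, with the analysis written down beforehand. For each person, plot drawn area and location, intensity, and descriptor frequency against the settings. Regress log intensity on log frequency and log pulse width, allowing for session, and report undetected trials separately. Compare slopes and confidence intervals across people, since their raw ratings aren't comparable.

People tick different words for the same stimulus, so comparing word by word can understate agreement. Instead, calculate Euclidean distances between the nine settings from each person's descriptor proportions on detected trials (pdist), then correlate those 36 distances between people. High correlations mean they find the same settings alike or different, though their sensations may differ. Check noise by correlating distances from random halves of each person's trials, and plot the distances to see whether intensity or one sharp split explains the agreement.

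For publication, show all five individually, including month-to-month stability, false alarms and charge per pulse. Five people can demonstrate that an effect replicates, though not how common it is. Rehearse with a colleague, stimulator disconnected, so software bugs don't consume participant time.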